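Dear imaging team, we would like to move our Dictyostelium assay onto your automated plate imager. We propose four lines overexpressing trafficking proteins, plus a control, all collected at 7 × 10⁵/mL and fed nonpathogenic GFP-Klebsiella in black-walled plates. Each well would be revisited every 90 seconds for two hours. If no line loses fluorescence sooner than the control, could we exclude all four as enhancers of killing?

Thanks for the details. We always compare the duration of the control event with the spacing of the images. If the ordinary event barely outlasts a few exposures, quicker ones fall into nearly the same time bins, and different samples look alike.

Amoebae at your density destroy Klebsiella within 3–5 minutes, which is two or three visits on our instrument. You could exclude four true enhancers on that evidence. Imaging more often would help, but even 30-second frames leave little margin.

Please lengthen the control's killing time before you screen. Cells grown to 2–5 × 10⁶/mL can show a half-life of about 17 minutes while ingesting apparently normally. This needs verifying in our plates, so send control cultures at 0.7, 2, 3.5 and 5 × 10⁶/mL. We'll seek the lowest density giving 15–20 minutes with healthy movement and feeding. Then bring all five lines at that density, and we'll image fewer wells per run, at 30-second intervals, with a control on every plate.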